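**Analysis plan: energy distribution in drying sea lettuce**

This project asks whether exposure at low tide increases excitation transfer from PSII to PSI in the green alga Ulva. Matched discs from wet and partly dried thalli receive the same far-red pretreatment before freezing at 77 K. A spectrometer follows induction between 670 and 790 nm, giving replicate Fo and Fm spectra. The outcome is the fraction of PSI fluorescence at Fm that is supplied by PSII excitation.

In frozen leaves, PSII emission extends as a smooth tail beyond the PSI band, so both the PSI peak and the longest wavelengths contain light that mimics transfer. The cleanest point lies near 750 nm, but that rests on a few flowering plants and must be established afresh for Ulva.

**Channel selection.** We will first plot R = Fv/Fm against wavelength for each treatment and detect PSI at its minimum.

**Residual PSII share.** We will fit R(λ) = γR690 + (1 − γ)RI by least squares, with γ = (a + bλ)/Fm(λ) and RI representing pure PSI. The window will be 730–780 nm, shifted if the algal PSI band requires it. A gently curved, declining tail will test model dependence.

**Acceptance.** The fit must reproduce a trough, place RI below all observed R, and keep γ between zero and R/R690. Otherwise, we will report the correction as unresolved.

**Outcome.** We will compare S = (R/R690 − γ)/(1 − γ) between treatments, also showing results for γ from 0 to 0.20. Each treatment gets its own fit, because drying could change direct PSII emission.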